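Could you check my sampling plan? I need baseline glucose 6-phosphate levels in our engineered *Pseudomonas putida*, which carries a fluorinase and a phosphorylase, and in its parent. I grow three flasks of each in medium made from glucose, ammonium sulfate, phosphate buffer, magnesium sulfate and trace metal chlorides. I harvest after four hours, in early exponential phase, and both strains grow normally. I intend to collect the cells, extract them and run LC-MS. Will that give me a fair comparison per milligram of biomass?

Yes, extracting the cells is the right approach for these cultures.

A cell extract can miss most of a sugar phosphate when engineered *P. putida* has spent a day or two in fluoride. Membranes can then be damaged despite normal growth, and the fluorinated product 5′-FDRP ends up mainly in the medium. Your recipe contains no fluoride, and you are measuring a native intermediate in young cells. Carrying the fluorinase gene does not create that exposure, so you can follow the ordinary procedure.

1. Harvest all flasks at a similar optical density. Convert density to dry weight with a calibration for each strain, and record the volume sampled.

2. Collect the cells by rapid vacuum filtration and plunge the filter straight into cold extraction solvent, such as 40:40:20 acetonitrile, methanol and water at −20 °C. Give this step the most care. Glucose 6-phosphate turns over within seconds, so uneven handling can create a false difference between strains.

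3. Include a known amount of isotopically labeled glucose 6-phosphate in that solvent. It corrects for later losses and for ion suppression.

4. Rinse the cells off the filter in the solvent, let them extract in the cold, and spin out the debris. Keep the extracts cold, and process an unused filter as a blank.

5. Confirm with standards that your chromatography separates glucose 6-phosphate from other hexose phosphates, which have the same mass. Run the samples in random order, alongside a calibration curve containing the same labeled standard.

6. Multiply each extract's concentration by its volume, and divide by the dry weight collected on the filter.

Report the mean and spread of the three flasks for each strain. Those values are the intracellular baselines you need.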